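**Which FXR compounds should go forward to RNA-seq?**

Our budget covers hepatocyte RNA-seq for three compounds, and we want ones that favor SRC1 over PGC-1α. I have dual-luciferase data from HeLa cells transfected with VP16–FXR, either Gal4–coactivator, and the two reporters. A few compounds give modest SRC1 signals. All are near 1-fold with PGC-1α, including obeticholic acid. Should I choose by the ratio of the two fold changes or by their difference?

**Best answer:** Neither score is usable yet, because nothing shows that your PGC-1α arm can respond. Your transfection lacks RXR. Gal4 removes the need for RXR in DNA binding, but FXR can still depend on it for recruitment. Leaving it out in HeLa can erase the PGC-1α response and leave only the strongest SRC1 responses visible. An ordinary potent agonist would then look selective, and you would spend your budget on an artifact.

Rerun both arms with and without plain RXRα plasmid, trying doses around 5 ng per well of a 96-well plate at constant total DNA. Use vehicle, obeticholic acid and a weak agonist to find the least RXR that gives consistent responses. Then retest every compound at that dose, including the apparent negatives.

Divide each normalized signal by its matching vehicle value, check for baseline shifts, and discard hits that persist with empty VP16 plus RXR. Compare the remainder with obeticholic acid within each arm before picking three.

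You cannot rescale the old numbers, since the limited evidence supplies no general correction factor for RXR.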